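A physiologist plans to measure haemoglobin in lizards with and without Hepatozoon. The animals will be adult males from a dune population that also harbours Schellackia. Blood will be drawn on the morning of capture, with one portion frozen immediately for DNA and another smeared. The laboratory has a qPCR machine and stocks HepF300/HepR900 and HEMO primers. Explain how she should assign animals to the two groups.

Model answer. Degraded DNA is unlikely to be a problem, because the blood is frozen at once.

The difficulty is that her control group is defined by an absence, in samples that may contain related targets. Copying a mixture can favour one member so consistently that another disappears. When plant transposon insertions are mapped by PCR, one end of a real insertion often yields no reads, probably because local sequence affects amplification and alignment.

If Hepatozoon were similarly outcopied by Schellackia, infected males would enter the control group and could blur a real difference in haemoglobin.

That is the known bias of HepF300/HepR900. Though designed for Hepatozoon, they prefer eimeriorinids such as Schellackia in mixed infections, and can give a clean trace that says nothing about Hepatozoon. She should assign groups using the hemogregarine-specific HEMO pair or melt-curve qPCR, confirming identities by sequencing. Gamonts on a smear exclude an animal from the controls. No male should become a control on a Schellackia read or a blank smear without that negative molecular test.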